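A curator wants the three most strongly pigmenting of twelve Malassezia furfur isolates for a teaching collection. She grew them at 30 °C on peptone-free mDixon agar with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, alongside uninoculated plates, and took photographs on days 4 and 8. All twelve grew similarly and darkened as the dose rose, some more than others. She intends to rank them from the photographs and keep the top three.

We can derive the right analysis from what makes a plate brown. The colour in a photograph has three sources: the medium, the yeast's appearance without tryptophan, and pigment made from tryptophan. That last part depends on how much yeast has grown and how much pigment it makes under the conditions supplied.

Those conditions include nitrogen, carbon and inorganic sulfur, and strains respond to them differently. On plain Tween 80 agar at up to 0.5 mg/ml tryptophan, a capable isolate can consequently stay pale. Such a screen needs repeating on a suitable base, with pale isolates checked on a second one.

Here the base is already peptone-free mDixon. Malt extract and glycerol supply carbon, there is no peptone to compete with tryptophan, and every isolate responds to the dose. There is no pale candidate to retest, so the ordinary reading of the photographs applies.

1. Pigment is both retained and secreted, so score each colony together with its surrounding agar.

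2. Malt extract and bile are coloured, so use the uninoculated plates to check that the background matches across doses.

3. Isolates may differ in baseline appearance, so calculate browning as the score with tryptophan minus the same isolate's score without it on the same day.

4. Very dark plates conceal differences, so choose one dose and day at which the darkest isolates can still be distinguished.

5. Growth was similar, so it is unlikely to explain large colour differences. Sort the corrected scores and take the top three. If third place is close, follow the contenders in broth for a week and compare blank-corrected supernatant OD400 divided by culture OD600.

The curator can proceed with the plates she has. Her ranking describes pigment on this medium. A claim about particular indoles would need LC-MS, and the order may not hold on skin.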